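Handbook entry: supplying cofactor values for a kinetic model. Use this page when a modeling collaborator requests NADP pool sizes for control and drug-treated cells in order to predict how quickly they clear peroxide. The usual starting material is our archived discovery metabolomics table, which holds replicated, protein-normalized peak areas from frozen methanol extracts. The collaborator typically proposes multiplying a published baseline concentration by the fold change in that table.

1. Hold back the archived ratio. Treatment can change cofactor losses and ion suppression, so the model could inherit an increase where cells actually had a decrease.
2. Inspect precursors and NADP-dependent pathway products. Inconsistency flags trouble, but consistency does not excuse remeasurement.
3. Plate about five new replicates per arm, with extras for protein and spikes. Degraded archive material cannot be rescued.
4. Replace the medium immediately with cold 0.1 M formic acid in 40:40:20 acetonitrile:methanol:water, which stops enzymes. Ice for three minutes, then add 15% ammonium bicarbonate at 9 µL per 100 µL, because NADPH cannot withstand prolonged acid. Take the greatest care over this step.
5. Centrifuge cold and run targeted LC-MS the same day to limit decay. Calibrate each form freshly, since their responses differ.
6. Spike each form individually at extraction in both arms to expose conversion and bias. Recovery is the measured increase divided by the amount added, and its difference between arms must be well below the drug effect.
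7. Send both molar amounts and their sum per protein, with confidence intervals, so that uncertainty carries into the predictions. Explain that these supersede any conflicting archive values.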